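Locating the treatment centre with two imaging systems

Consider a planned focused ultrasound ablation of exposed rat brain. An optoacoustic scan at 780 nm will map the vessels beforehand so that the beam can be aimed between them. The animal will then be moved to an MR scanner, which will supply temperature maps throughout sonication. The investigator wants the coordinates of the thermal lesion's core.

The core is taken to be the hottest region of the MR maps. A maximum can mislead when optoacoustic amplitude monitors the ablation itself, because the focal signal rises and then declines during heating, sometimes ending below its surroundings. That pattern comes chiefly from ex vivo mouse brain, varies between laboratories and needs a local histological check. Here, optoacoustics supplies only the vessel map, and the temperatures do not depend on its amplitude. The investigator should therefore find the temperature peak at the end of sonication and report its coordinates.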